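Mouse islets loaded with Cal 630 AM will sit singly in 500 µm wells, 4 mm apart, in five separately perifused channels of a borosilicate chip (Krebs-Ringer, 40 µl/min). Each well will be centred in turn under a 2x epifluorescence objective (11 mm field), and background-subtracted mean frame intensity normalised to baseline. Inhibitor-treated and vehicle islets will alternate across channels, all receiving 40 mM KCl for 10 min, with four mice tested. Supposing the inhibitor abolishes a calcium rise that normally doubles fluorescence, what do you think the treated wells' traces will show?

Let's draw five wells in a row, 4 mm apart, and lay the 11 mm field over one. We see 5.5 mm to either side, so the wells in both adjacent channels sit inside the picture. Because we average the whole frame, centring a well doesn't isolate it. We record three islets at an inner position and two at an end, and with alternating treatments, a treated islet's neighbours are vehicle islets.

We might also worry about fluorescence spreading through the glass. But only a small fraction should scatter back into the objective from millimetres away, whereas the neighbours are imaged directly at nearly full brightness. That spread would need to rival an islet's own signal to compete, so we can set it aside.

Now let's give each islet one unit of baseline fluorescence, assuming similar brightness, fairly even illumination and KCl reaching the channels together. An inner treated frame starts at 3 and rises to 1 + 2 + 2 = 5, or about 1.67 times baseline. A treated end frame goes from 2 to 3, or 1.5 times. An inner vehicle frame, with two silent neighbours, goes from 3 to only 4, or 1.33 times. Dimmer field edges would soften these numbers, but even with neighbours at half brightness, an inner treated frame reaches 1.5. Background subtraction won't remove their responses.

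So we should expect the treated traces to show a clear KCl rise, roughly 50 to 70%, despite complete inhibition. The inhibitor would look ineffective or even stimulatory. We should instead measure a tight region around each islet with local background subtraction, which we can do on saved images, or restrict the field to one well. Then treated islets should stay near 1 while vehicle islets approach 2.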